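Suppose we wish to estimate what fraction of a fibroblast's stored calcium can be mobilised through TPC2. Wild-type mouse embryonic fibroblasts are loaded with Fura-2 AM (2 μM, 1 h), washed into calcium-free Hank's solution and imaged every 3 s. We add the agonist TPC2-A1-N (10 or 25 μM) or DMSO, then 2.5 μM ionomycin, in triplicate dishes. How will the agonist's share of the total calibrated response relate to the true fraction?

The calculation assumes that the agonist releases calcium only through TPC2 and that both responses measure amounts on the same scale.

The sizes of the stores test the first assumption. Lysosomes occupy roughly 1 to 3% of the cell and the endoplasmic reticulum (ER) roughly 10%, both with free calcium near 0.5 mM. That gives about 5 to 15 μmol per litre of cell against 50, before counting bound calcium. Releasing only a fifth of the ER pool could therefore match complete lysosomal emptying. A lipophilic compound at 10 to 25 μM could readily cause that much release through another target or by disturbing organelle membranes. Genuine TPC2 opening can also recruit ER release through IP3 receptors. DMSO controls for neither, and a larger response at 25 μM would fit either.

Timing pulls the other way. Fura-2 reports the balance of release and removal, and pumps clear cytosolic calcium in tens of seconds. Agonist release spread over minutes is largely removed as it arrives, whereas ionomycin releases its pool in seconds. Peak heights thus understate slow release, although integrating the traces reduces this bias.

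The denominator is also incomplete. Ionomycin exchanges calcium for protons and empties acidic stores poorly, so it mainly reports the remaining ER pool. Its peak may also approach saturation of Fura-2, whose dissociation constant is about 0.2 μM. Both effects inflate the agonist's share.

The share is therefore not a valid estimate of the true fraction, and a substantial share most likely overstates it by including ER calcium. The same protocol should be run in TPC2-knockout fibroblasts, ideally with rescue, since any response persisting there is independent of TPC2. Thapsigargin pretreatment would test the ER contribution, and monensin added after ionomycin would expose the remaining acidic pool. Only the component lost in the knockout can be assigned to TPC2, and even that includes ER amplification.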